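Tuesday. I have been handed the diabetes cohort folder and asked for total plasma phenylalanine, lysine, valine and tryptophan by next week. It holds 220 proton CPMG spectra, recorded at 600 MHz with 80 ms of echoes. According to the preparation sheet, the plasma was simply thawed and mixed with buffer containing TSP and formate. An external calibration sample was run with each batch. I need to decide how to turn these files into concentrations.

These spectra were made with albumin still in the tube, so the filter that hid the protein also removed bound metabolite signal. Plain integration could cost me up to half the lysine. TSP binds too, so I will calculate visible concentrations from the external calibration, including dilution.

Fast exchange widens whatever signal survives, so I can estimate each loss from its linewidth. That means booking time for well-shimmed protein-free standards with identical buffer, temperature and apodization, then fitting half-height widths everywhere.

My shim term will be sample formate width minus standard formate width. For each metabolite in each person, B is its sample width minus its standard width minus that term, in Hz. My estimated total is visible × (1 + 0.567 × B). Our settings match that slope, and I must not add a T₂ correction on top.

If tryptophan has vanished or lysine is too overlapped to fit, I will leave it unreported. Valine may stay undercorrected. Since the slope rests on a single spectrometer, I will run certified reference plasma alongside the standards.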